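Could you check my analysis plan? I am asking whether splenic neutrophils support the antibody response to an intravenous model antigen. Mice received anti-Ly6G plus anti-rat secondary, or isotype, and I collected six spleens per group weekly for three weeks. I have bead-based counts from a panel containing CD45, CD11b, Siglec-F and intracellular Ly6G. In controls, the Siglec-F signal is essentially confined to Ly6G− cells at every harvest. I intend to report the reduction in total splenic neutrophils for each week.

A hasty total would misrepresent which cells were lost if your tissue held two sizeable neutrophil populations that responded differently. That can happen in the nose, where weeks of this treatment may reduce Siglec-F+ neutrophils more consistently than Siglec-F− ones. Your control spleens have essentially no Siglec-F+ neutrophils, as is usual for that organ, so your plan is sound.

1. Gate live, single CD45+ CD11b+ cells positive for intracellular Ly6G. You chose the right stain, since injected antibody covers the surface epitope.
2. Use the beads to convert events to neutrophils per spleen.
3. For each week, calculate percentage depletion as 100 × (1 − mean treated count / mean isotype count), using that week's controls.
4. Show individual mice and a confidence interval, and read the antibody response against the depth and duration of depletion.

Keep your depletion claim specific to the spleen. Evidence for uneven loss in the nose is limited and mixed, so check it directly if you ever study that tissue. For this experiment, one total per week is enough.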